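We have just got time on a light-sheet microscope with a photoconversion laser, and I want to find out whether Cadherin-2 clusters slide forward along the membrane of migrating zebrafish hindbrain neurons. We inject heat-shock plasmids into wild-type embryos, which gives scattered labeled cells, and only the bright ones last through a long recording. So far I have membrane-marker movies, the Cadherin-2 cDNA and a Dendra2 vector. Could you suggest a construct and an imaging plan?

The usual approach is to tag the full-length protein, but extra Cadherin-2 can stop neurons migrating. Removing only the adhesive region is also unsafe. A non-adhesive cadherin that keeps its tail resembles a dominant negative, which probably acts by drawing catenins away from the native protein. Cells can look healthy and polarized yet never move.

Remove both adhesion and the tail, and let the reporter find its place by associating sideways with native Cadherin-2.

1. Keep the signal peptide, prodomain and first extracellular repeat, EC1. Delete EC2 through EC4, with the aim of preventing binding between cells.
2. Keep EC5, the transmembrane segment and the few charged residues just after it. **Replace all the remaining tail with Dendra2.**
3. Heat-shock around migration onset. Recheck tolerance if you later switch to a constitutive promoter.
4. Compare the brightest cells with reporter-negative neighbors for departure, speed, direction and any chain formation. Express an ectodomain-deleted, tail-bearing cadherin in sibling embryos to show that you can detect disruption.
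5. Confirm colocalization and co-immunoprecipitation with differently tagged full-length Cadherin-2. Add a spectrally separate membrane label to distinguish surface clusters from Golgi and vesicles.
6. Divide each cell into front, middle and rear thirds, and divide each third's fluorescence by the cell total. Score resting and elongating phases separately, since pooling them can hide a forward shift.
7. Convert a small membrane patch and follow it through a whole migratory step, initially allowing about an hour. Converted clusters that advance relative to the cell while staying at its surface support travel along the membrane.

The design rests on few recordings in one cell type, so complete the checks before interpreting your movies. It may not fully match the native distribution, and it cannot serve for rescue or directly report tail-dependent regulation. For quantitative native localization, tag the endogenous gene.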